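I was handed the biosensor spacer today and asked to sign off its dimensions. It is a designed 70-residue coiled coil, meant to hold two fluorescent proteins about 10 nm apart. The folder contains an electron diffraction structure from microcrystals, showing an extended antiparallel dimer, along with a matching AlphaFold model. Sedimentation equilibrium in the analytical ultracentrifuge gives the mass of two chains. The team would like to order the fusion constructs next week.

Which of these actually measures distance in solution? None does. Sedimentation equilibrium counts chains, and it would still count two if each bent into a hairpin and they bundled together. The matching structures reassure me less than I would like, since helical packings differ little in energy and the lattice and predictor could land on the same wrong one. Our spacer could be half its intended length.

So I need small-angle X-ray scattering directly off a size-exclusion column. I will use the bare spacer, because globular fluorescent proteins would invalidate the thickness guides.

I want two numbers. One is where the distance distribution P(r) falls to zero, which should be near 70 × 1.5 = 105 Å. The other is the cross-sectional radius, Rc. With intensity I and scattering vector q, I plot ln[qI(q)] versus q² and take √(−2 × slope) from the linear stretch below qRc ≈ 1.3.

Full length with 8–9 Å lets me sign, provided the model fits the whole profile. About 50 Å with 10–14 Å points to four helices. I cannot say how often that happens, so I will check before we order.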